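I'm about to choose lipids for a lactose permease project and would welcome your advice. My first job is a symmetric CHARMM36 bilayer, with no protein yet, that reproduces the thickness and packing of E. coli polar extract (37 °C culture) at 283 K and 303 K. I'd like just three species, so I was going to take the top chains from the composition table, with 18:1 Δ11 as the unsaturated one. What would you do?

Taking the top chains straight from the table could leave your membrane slightly too thick and ordered, particularly at 283 K. Reports from different labs conflict, so find out directly. Set saturation to about 37% of chains, allowing one lipid to go without a saturated tail. Run protein-free replicates beside the fourteen-species mixture at 283 K, comparing area, thickness and chain order. Keep native tails if they agree. If yours is too ordered, try non-native 18:1 Δ9 for Δ11. Insert the permease into whichever matches, falling back on all fourteen species.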